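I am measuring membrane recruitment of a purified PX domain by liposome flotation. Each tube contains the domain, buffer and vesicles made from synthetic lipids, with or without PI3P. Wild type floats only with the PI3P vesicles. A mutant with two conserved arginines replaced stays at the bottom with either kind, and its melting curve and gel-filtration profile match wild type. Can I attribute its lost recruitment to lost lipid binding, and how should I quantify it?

Yes, you can. A combined mutant becomes misleading when the membrane also carries a protein that recruits the same domain. That happens with TKS5 on endosomes, where R42A/R93A removes MT1-MMP association along with lipid binding. Your tubes contain only the purified domain and synthetic vesicles, so there is no partner association to lose. The vesicles without PI3P establish the lipid dependence, and your physical checks argue against unfolding or aggregation.

Go ahead with the double mutant. Run it beside wild type at equal protein and lipid concentrations, including a tube without liposomes for background. Quantify the bands within the detector's linear range, correct for the proportion of each fraction loaded, and calculate the fraction bound as floated protein divided by total recovered protein. Subtract the background and repeat with independent vesicle preparations. If you want an apparent affinity, titrate the vesicles at a fixed PI3P percentage.

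Report that the domain binds PI3P-containing bilayers and that the paired substitutions abolish detectable binding under these conditions.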